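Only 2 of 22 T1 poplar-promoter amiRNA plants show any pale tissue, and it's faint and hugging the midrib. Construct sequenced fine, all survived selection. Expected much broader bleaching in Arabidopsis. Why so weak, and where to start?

My best bet is that the poplar promoter is weak or largely vascular in Arabidopsis. Faint colour along the midrib suggests that the amiRNA works but is made in too few cells, with only your strongest insertions showing it. Surviving selection only tells you that the marker is expressed.

These are the causes I'd consider, likeliest first:

1. The promoter has a narrow or weak pattern. The fragment may lack distant or intronic elements, or the gene may naturally be active mainly in stems and major veins. Check the poplar expression data, then try a longer fragment including the 5′ UTR, or an Arabidopsis promoter with the pattern you want.

2. The amiRNA is inefficient. Check it against the Arabidopsis target, especially if it was designed for poplar, looking for mismatches at positions 2 to 12 and for a 5′ U. If it's doubtful, switch to a validated one such as amiR-SUL in the MIR319a backbone.

3. The insertions are poorly expressed or silenced. This is common among T1s, though unlikely to explain 20 of 22 alone. Screening another 40 to 50 and keeping single-locus lines would address it.

Start with the plants you have. Measure precursor, mature amiRNA (by stem-loop qPCR) and target mRNA in the two pale plants, a few green ones and wild type, sampling midrib and blade separately. Little precursor points to the promoter or silencing, plenty of precursor with little mature amiRNA points to processing, and abundant amiRNA without knockdown points to targeting.

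At the same time, build two controls: your amiRNA under 35S or UBQ10, and the poplar promoter driving GUS or nuclear GFP. Broad bleaching with the first clears the amiRNA, and the second shows where the promoter works. If you just need bleaching, use UBQ10 throughout the leaf or SUC2 for vein halos.

Keep seed from both pale plants, since homozygous T2s may be stronger, and rescore everything after bolting in case the promoter comes on late.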